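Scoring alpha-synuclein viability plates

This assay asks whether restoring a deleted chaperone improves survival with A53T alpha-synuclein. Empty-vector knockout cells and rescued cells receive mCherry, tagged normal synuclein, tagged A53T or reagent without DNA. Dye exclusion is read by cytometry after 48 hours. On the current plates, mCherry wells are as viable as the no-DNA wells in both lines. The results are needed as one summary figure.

Dividing by the tag is standard, but it masks vulnerability and rescue when the tag itself kills a proteostasis-deficient line. Here mCherry matches the no-DNA wells in both assayed derivatives, so proceed normally.

1. Take viable fractions from mCherry-positive cells, so that you compare transfected populations.
2. Calculate V(fusion) / V(mCherry) for both fusions in each line, to measure the cost of the attached synuclein.
3. Plot the lines side by side, since a higher A53T ratio after rescue indicates protection.
4. Include normal synuclein, because mutation-specific toxicity requires A53T to score lower.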